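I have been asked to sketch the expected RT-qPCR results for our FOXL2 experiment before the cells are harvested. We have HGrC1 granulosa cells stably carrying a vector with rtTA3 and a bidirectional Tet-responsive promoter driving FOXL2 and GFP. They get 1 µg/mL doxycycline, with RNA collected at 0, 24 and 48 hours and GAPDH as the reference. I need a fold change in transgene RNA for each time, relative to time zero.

From the vector map alone, I would write down a rise of 10- to 100-fold. But what is already in these cells? HGrC1 was immortalized with a Tet-Off system and still expresses tTA, which binds the same operators as rtTA3. Without doxycycline, tTA will be driving FOXL2. With it, tTA lets go and rtTA3 takes over. Tetracycline-free serum would only keep tTA fully active.

My prediction is therefore high expression at time zero and a fold change near one at both later times. Continuous expression has been reported in this line, but I am inferring the flat response from the mechanism. It could shift either way with the activators' relative strength, so I need these checks.

1. I will read the line's derivation and list each introduced regulator and the promoters on the immortalizing genes.

2. I will give parental cells a Tet-responsive reporter lacking rtTA. Strong signal that doxycycline suppresses indicates tTA. Any PCR for tTA also belongs on parental cells, because rtTA3 is so similar.

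3. I will pilot the full vector with and without drug at all three times. ΔCt is transgene Ct minus GAPDH Ct, and induction is 2^(untreated ΔCt − treated ΔCt). I must look at baseline ΔCt and GFP before normalizing, since setting time zero to one hides the starting level. A ratio near one with abundant RNA suggests the promoter was already on, while scarce RNA suggests failed delivery or activation.

4. I will measure parental growth with and without doxycycline, which may shut down any immortalizing genes that tTA drives.

5. If sustained FOXL2 will do, I will treat the vector as constitutive and compare several clones with identically selected GFP-only controls. If timing matters, I will propose cumate control, transient transfection or a tTA-free host.

No tube gets labeled "uninduced" until its expression proves to be a small fraction of the treated level.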